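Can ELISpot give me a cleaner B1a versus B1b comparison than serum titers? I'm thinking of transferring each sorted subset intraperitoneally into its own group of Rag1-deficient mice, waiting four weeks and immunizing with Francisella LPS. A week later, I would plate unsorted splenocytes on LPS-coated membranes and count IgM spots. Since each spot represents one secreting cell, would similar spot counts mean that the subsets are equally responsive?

Not by themselves. A spot shows that a cell secreted specific IgM, but it doesn't show which subset that cell came from. With this transfer schedule, a mouse given B1a cells can harbor both subsets by harvest, so its spots are as ambiguous as its serum. This turns up in some labs' hands and not in others', so look for it in yours.

Take a peritoneal lavage from every mouse before removing the spleen, including a few recipients that never got antigen. Stain for B1 cells and resolve them by CD5, using an isotype control. The live cell yield times each subset's share of live cells gives you the two counts. See whether their proportions still resemble the sorted material.

If they do, compare spot counts between groups. If they don't, neither spots per B cell nor a correlation with recovered B1b cells will identify the responders. Try adding a trace of congenically marked B1b cells to the B1a inoculum to test for outgrowth, and label your current spot counts by the preparation each mouse received.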